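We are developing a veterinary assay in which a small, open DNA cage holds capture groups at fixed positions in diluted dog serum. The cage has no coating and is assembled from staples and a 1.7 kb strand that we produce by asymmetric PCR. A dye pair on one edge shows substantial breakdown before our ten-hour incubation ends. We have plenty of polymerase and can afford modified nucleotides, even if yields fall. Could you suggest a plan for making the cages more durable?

The detail that stands out is that your PCR product has to fold afterwards. You can protect it with α-thio-dNTPs, but assembly will limit how much you can use long before yield does. Your willingness to sacrifice product therefore buys no extra protection. Cages of this kind begin to fold badly by 35% substitution, and at 50% they are malformed and vulnerable although synthesis continues. Aim for 15–20%.

First, prepare the main batch at 20%, with 40 µM thio and 160 µM standard nucleotide for every base. These are proportions in the tube, not measured incorporation. Make smaller batches at 0, 10, 15 and 35%, keeping each base at 200 µM in total.

Second, run the PCR with a high-fidelity Taq blend, 2 mM MgSO₄, and primers at 1 µM and 20 nM. A strand near this length gives roughly 0.3–0.8 pmol per 50 µL after gel purification, so combine several tubes.

Third, fold each scaffold at 20 nM with every staple at 200 nM in TAE with 12 mM MgCl₂. Inspect the cages by gel and atomic force microscopy. Wherever loose scaffold is more common than in the unmodified batch, step the substitution down, since piling on staples is unlikely to repair it.

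Fourth, incubate donor-only and donor–acceptor cages in one lot of dog serum. Their donor intensities, I_D and I_DA, give E = 1 − I_DA/I_D. End with DNase to find the fully digested value, then take (E − E_digested)/(E_initial − E_digested) as the fraction still intact.

Finally, adopt the well-folded batch with the best ten-hour survival. In 20% mouse serum, a reasonable expectation is a doubling, from around a quarter to around half. The evidence is narrow, and your serum and shape differ, so let your own series decide. Your dyes only report on their own neighbourhood, so also confirm that capture still works.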